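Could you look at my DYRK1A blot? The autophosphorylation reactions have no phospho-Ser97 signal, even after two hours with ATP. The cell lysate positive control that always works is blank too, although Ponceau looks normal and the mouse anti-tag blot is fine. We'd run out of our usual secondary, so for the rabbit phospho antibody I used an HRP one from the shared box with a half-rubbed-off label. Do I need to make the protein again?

No, don't remake the protein on this evidence. Your reliable positive control is blank too, which points to detection, and the mystery secondary is the prime suspect. It may be against the wrong species, or its HRP may be dead.

Wash the membrane in TBST and reprobe for an hour with a known good anti-rabbit HRP, at about 1:5,000 in azide-free buffer. The primary is probably still bound, so there is no need to strip. Borrow a little from a neighbour if necessary.

For a quick check, spot 1 µL of rabbit primary on nitrocellulose, let it dry, block, and probe with the suspect secondary, with a known good one on a second strip. If only the good one lights up, you have your answer. If the lysate stays blank with a good secondary, use fresh phospho antibody overnight at 4 °C in 5% BSA, then try fresh lysate with phosphatase inhibitors.

Only judge the reactions once the control is back. If they alone remain blank, bear in mind that Ser97 is mainly phosphorylated while DYRK1A folds, so mature enzyme may gain little with ATP. Cell-free translation would then be a better next step than an identical prep.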